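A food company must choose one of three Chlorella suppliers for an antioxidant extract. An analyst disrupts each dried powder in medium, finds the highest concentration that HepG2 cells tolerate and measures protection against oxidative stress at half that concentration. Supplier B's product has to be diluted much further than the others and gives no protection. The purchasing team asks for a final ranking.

**Question 1. Why is it too early to rank B last?**

Its dose may have been capped by material carried through drying, possibly growth-medium salts. Even freshwater algae carry residues. Removing them may barely change one powder's limit while raising another's hundreds of times, so no shared correction can rescue the ranking.

**Question 2. How should the analyst obtain comparable doses?**

She should wash all three powders before disruption. Each is gently suspended at 10% w/v in isotonic medium and pelleted at minimal speed, twice, with the supernatants kept. She then restores the volume, homogenises cold and titrates washed against unwashed material over the full assay period. Protection is remeasured at half each washed limit, with viability confirmed.

**Question 3. If B becomes better tolerated, what needs checking?**

Toxic supernatants at equivalent doses would indicate removable material, without identifying it. Substantial protein or pigment in them would warn that the extract is depleted. Because soluble antioxidants could also wash out, she should assay both fractions for protection before advising purchasing.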